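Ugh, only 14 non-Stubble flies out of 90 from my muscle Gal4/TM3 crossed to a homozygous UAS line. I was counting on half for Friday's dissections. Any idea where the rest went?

They probably died during development because the UAS construct is harmful in muscle. With 76 Stubble siblings you'd expect about 76 non-Stubble, so only around a fifth have made it. They could also be running late, or eclosing weak and getting stuck in the food.

Look at the vials today. Plenty of live pupae suggests a delay, so keep collecting and see whether the ratio improves. Dead pharate adults or half-emerged flies point to muscle weakness, while few leftover pupae and no bodies suggest embryonic or larval death. Crossing the driver to w1118 will tell you whether its chromosome reduces survival by itself.

For Friday, collect twice daily from every vial and keep the flies on fresh food with the vials on their sides. Fourteen may cover your most important stain, though survivors probably show the mildest phenotype. A new cross won't give adults in time.

Next round, set up three or four times as many vials and raise them at 18°C to reduce Gal4 activity, allowing about three weeks. If they still die, add tub-Gal80ts and shift to 29°C after eclosion, or use Act88F-Gal4 if flight muscle is all you need. Rebalancing over TM6B, Tb would also let you pick out the right larvae and pupae and see when they die.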